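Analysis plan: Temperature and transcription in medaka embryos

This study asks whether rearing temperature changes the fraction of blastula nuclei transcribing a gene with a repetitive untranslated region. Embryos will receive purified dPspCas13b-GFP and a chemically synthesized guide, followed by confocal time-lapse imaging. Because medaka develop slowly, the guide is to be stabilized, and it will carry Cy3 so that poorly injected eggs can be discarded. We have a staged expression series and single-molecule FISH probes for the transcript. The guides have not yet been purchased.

**Reagent specification.** All modifications will be confined to the 5′ spacer end, which will carry Cy3 and three 2′-O-methyl phosphorothioate nucleotides. The 3′ direct repeat will remain native. Spacer modification improves contrast, whereas dye on the repeat can prevent labeling while eggs still pass the injection check, making active nuclei appear silent.

**Qualification.** Support for this design is limited and comes from zebrafish, so its performance and persistence in medaka must be checked. We will begin with about 1 nL of preassembled complex, containing 5.6 µM protein and 8.4 µM guide, at the one-cell stage. Modified, unmodified and non-targeting guides will be compared at each temperature. Doses will be chosen by signal-to-noise, and puncta must agree with FISH through the last stage analyzed.

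**Scoring.** Cy3 will establish delivery only. A nucleus will count as active when it contains a GFP punctum above a threshold set from non-targeting controls, excluding large nucleolar aggregates.

**Comparison.** Active fractions will be calculated per embryo and compared between temperatures at matched stages, accounting for clutch.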